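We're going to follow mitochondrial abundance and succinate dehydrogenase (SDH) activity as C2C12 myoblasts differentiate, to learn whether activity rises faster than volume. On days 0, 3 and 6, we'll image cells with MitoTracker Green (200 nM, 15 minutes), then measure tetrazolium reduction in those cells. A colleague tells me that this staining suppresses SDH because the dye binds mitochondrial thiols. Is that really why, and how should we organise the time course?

Thiol binding is one possibility, but it is unproven. Solvent, counterstain, washing or illumination could be responsible instead. The loading does lower maximal SDH activity in cultured human airway smooth muscle, despite extensive washing and an artificial electron carrier, which is reason to test your myoblasts before interpreting a trend.

In a few independent cultures, at early and late stages, assay sister wells that are unlabelled, mock-loaded with everything except MitoTracker, or dye-loaded. Image them all identically.

- If neither loaded group loses activity, keep the dye under those conditions.
- If mock-loaded wells fall too, revise the loading procedure and retest.
- If only dye-loaded wells fall, first try matrix-targeted GFP, checking its activity against untransduced cells. Separate stained and unstained dishes will serve if daily averages are enough.

If you cannot run the comparison, choose GFP. Use one label on all days, because GFP gives higher volume densities than MitoTracker Red and a switch could resemble mitochondrial growth. Then divide each cell's SDH rate by its mitochondrial volume fraction and follow that ratio through differentiation.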